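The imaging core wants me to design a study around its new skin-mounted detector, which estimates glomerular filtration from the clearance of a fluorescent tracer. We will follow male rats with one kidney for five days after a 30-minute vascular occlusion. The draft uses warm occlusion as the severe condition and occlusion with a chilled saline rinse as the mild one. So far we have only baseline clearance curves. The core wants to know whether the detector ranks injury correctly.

My first concern is the answer key. Half an hour of warm occlusion is a mild insult, and a cold saline rinse can make it worse and slower to resolve. A working detector could therefore appear to rank the groups backwards. The likely reason is that unbuffered sodium chloride replaces blood just as the sodium pumps stop, encouraging cells to swell. I need to establish severity independently.

1. I will include shams, unflushed occlusion, and vessel incision and repair without flushing, since the access surgery could do its own damage.
2. I will cross saline and histidine-tryptophan-ketoglutarate (HTK) preservation solution with 4 and 15 °C, holding every occlusion to 30 minutes. This matters most. I expect saline to be similarly harmful at both temperatures and HTK to be gentler, especially at 4 °C. I cannot assume that HTK beats no flush.
3. From a pilot, I will estimate the day 1 creatinine gap between saline and occlusion alone, d, and the standard deviation, s. About 16(s/d)² + 1 rats per group, plus losses, gives 80% power at a two-sided α of 0.05.
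4. I will pair detector readings with creatinine and urea at baseline and on days 1, 3 and 5. Additional rats will provide necrosis scores on the postoperative days. Histology should separate best on days 3–5, as unflushed kidneys heal.
5. If we assay the membrane-cytoskeleton linker ezrin, I will normalize to protein disulfide isomerase, because cold may disturb actin and tubulin. The removed kidney will be the reference. A fall would not prove causation.
6. Before judging the detector, I will confirm that shams stay normal and unflushed rats are improving by day 3.

The support for this ordering is narrow, and results elsewhere are mixed. Our own blood tests and sections must confirm it before I use it to grade the instrument.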